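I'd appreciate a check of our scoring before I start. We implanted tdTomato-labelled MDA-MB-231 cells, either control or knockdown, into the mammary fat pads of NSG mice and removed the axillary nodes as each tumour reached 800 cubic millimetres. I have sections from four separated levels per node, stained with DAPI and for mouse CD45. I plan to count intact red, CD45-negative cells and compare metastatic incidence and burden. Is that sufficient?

Your hosts are NSG mice, which lack mature B cells and make no antibodies, so your scoring rule is reasonable. In immunocompetent animals, follicular dendritic cells collect tumour-derived tdTomato, apparently as immune complexes, and pass for metastases because they are CD45-negative. NSG mice have neither the antibodies nor the organised follicles involved. You do not need to add CD21/35 and IgD stains.

Go ahead as planned. Code the slides and fix your positivity cutoff before looking at them. Count nucleated, CD45-negative cells whose cytoplasm is filled with reporter, examining both the subcapsular sinus and the deeper tissue. Macrophages still ingest tumour material in this strain, so leave out red granules within CD45-positive cells.

Report the fraction of positive mice in each group. For burden, add up the confirmed tumour area over your four levels, divide by the summed node area and multiply by 100. Cut further levels if very small deposits matter. Collecting at a common tumour volume has already made the groups comparable in primary size.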